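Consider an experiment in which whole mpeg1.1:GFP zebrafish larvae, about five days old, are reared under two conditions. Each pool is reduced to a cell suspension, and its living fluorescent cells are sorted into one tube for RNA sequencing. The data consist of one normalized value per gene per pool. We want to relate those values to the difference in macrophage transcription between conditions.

A cell enters the tube because its *mpeg1.1* promoter has been active. This holds for macrophages, but also for metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Lysis then merges their RNA.

Let non-macrophages supply a fraction f of that RNA. If a gene has expression M in macrophages and C in the rest, we observe

B = (1 − f)M + fC, so B/M = 1 + f(C/M − 1).

Suppose C/M is 100. At f = 0.05, B is about 6M, and at f = 0.10 it is about 11M. Composition alone has nearly doubled the signal.

Since B cannot reveal M while f and C are unknown, we must make f small. GFP and autofluorescence gates cannot ensure this, because the unwanted cells really make GFP. Selection needs another criterion, such as a red *mfap4* reporter, preferably with neutrophil exclusion.

Related myeloid cells may share that label too, so count residual types by single-cell sequencing or in situ hybridization for your line, stage and dissociation. If no reporter proves adequate, identify macrophages from single-cell transcriptomes and add their counts within each biological replicate.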